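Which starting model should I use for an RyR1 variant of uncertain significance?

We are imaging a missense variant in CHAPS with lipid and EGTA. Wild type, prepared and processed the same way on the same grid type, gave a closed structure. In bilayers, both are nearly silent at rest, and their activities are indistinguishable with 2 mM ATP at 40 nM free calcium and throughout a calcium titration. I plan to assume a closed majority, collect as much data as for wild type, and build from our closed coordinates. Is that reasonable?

Yes, that is a sensible plan. The time to doubt a closed prediction is when a receptor is sensitized. CHAPS with lipid seems to nudge RyR1 toward opening, and a mutation that weakens the closed state can let that nudge open most of the particles. Neither silent resting traces nor a closed wild-type map would exclude that outcome alone.

Your stimulated recordings address it, however. A sensitized channel should outpace wild type under mild ATP stimulation or activate at lower calcium, and yours does neither. You also know that this exact preparation leaves a channel with normal sensitivity closed. There is no reason to budget for a rare closed class or to add a modulator.

Collect your usual number of micrographs, which is the particle target divided by the usable particles per image. Run your standard classification, fit the closed coordinates, and refine. Look at the inner helices and gate radius during ordinary model validation, then compare the two closed structures around the substituted residue.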